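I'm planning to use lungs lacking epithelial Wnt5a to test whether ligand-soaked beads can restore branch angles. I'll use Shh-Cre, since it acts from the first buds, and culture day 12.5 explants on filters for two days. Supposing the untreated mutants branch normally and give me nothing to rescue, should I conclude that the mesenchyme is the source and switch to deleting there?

That would be assigning a role by elimination, which works only if the first tool reached everything it was aimed at. Whatever it misses gets credited to the alternative. Neuroanatomists meet this when they trace cortical neurons projecting to lower brain regions and put all unlabelled cells in the other class. Small injections miss the earliest-born neurons, and the apparent birth order can reverse.

In your explants, cells that escape deletion could feed their neighbours, so you would credit the mesenchyme with work the epithelium also does. Mesenchymal deletion does disturb branching, but that can't exclude a second source.

An early start is no guarantee: Shh-Cre can give normal branching with floxed Wnt5a while Sox9-Cre, acting later, gives defects. Incomplete deletion is probably why, although other labs' findings are mixed, so look in your own cross. Use an in situ probe within the floxed exon at dissection and during culture. Then try Sox9-Cre with Cre-only controls, scoring branches formed after it acts and checking for deletion in cartilage precursors. Until you have shown near-complete loss, say only that Shh-Cre mutant explants had no detectable defect.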